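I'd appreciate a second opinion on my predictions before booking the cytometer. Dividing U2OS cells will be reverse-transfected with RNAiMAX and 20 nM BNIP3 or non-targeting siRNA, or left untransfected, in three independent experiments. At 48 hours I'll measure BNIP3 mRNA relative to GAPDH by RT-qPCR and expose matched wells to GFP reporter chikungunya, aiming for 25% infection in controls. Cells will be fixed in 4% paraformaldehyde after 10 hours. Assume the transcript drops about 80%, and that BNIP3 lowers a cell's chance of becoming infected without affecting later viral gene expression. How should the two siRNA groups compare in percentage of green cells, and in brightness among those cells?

The percentage of green cells reports how many cells establish infection, while brightness among those cells mainly reports subsequent viral gene expression. Under the stated assumption, removing BNIP3 should raise the first and leave the second alone.

One concern is that an 80% fall in transcript might leave much of the protein behind. That would require a long-lived protein with little dilution. BNIP3 turns over fairly quickly, and dividing U2OS cells go through roughly one or two doublings in 48 hours, so substantial depletion is likely by the time virus arrives.

Another is that greater susceptibility could raise brightness through multiple infections per cell. On a rough Poisson estimate, 25% infection corresponds to 0.29 successful events per cell, or 1.15 per infected cell. Doubling susceptibility would give about 44% infection but only 1.3 events per infected cell. Since viral RNA amplification tends to flatten differences in input, this should have little effect on brightness.

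Secondary spread could also add newly infected, dim cells. Chikungunya can release progeny within roughly six to eight hours, but the next cells need several more hours to accumulate detectable GFP. At ten hours, the positive population should still be dominated by the first round, and fixation should affect both groups' fluorescence alike.

The BNIP3 siRNA group should therefore have a higher percentage of green cells than the roughly 25% in the non-targeting group, with about the same brightness among green cells. The size of the increase cannot be derived from the 80% knockdown, because it depends on how strongly BNIP3 restricts infection. Brightness should be compared as median fluorescence within the GFP-positive gate, since the whole-population mean will rise simply because more cells are infected.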